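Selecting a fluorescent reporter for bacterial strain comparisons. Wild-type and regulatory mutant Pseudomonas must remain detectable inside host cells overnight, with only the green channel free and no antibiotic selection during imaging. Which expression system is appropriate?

Use a constitutive GFP integrated in single copy with mini-Tn7. It inserts at a neutral site downstream of glmS, is stable without selection, and gives both strains the same gene dosage with little burden. Choose a bright, stable variant such as sfGFP or GFPmut3, driven by a strong promoter such as PA1/04/03. Avoid virulence or quorum-sensing promoters as a shared label, since your mutation could affect them.

For P. aeruginosa, co-electroporate a pUC18-mini-Tn7T-Gm construct with the helper pTNS2, select on 30 µg/mL gentamicin, and confirm insertion by PCR. If you use gentamicin to kill extracellular bacteria, remove the marker with Flp first or choose another one.

Before comparing strains, check that each grows and infects like its untagged parent and that brightness per bacterium is similar. Then run an overnight pilot at low excitation, imaging every 10 to 15 minutes. Score bacterial counts or area, since regulatory mutations can shift even constitutive expression.

If a single copy is too dim, try a stronger promoter, then a pUCP or pBBR1 plasmid, checking retention in both strains by plating with and without antibiotic after infection. Arabinose-inducible GFP helps when dead extracellular bacteria obscure the signal, provided you induce only after invasion and antibiotic killing. Even then, induction can reduce type III secretion (T3SS) and cytoplasmic spread, so check both in wild type. If either drops, give secretion-competent strains a T3SS-promoter GFP reporter, which misses T3SS-off bacteria, and keep induction for T3SS-null mutants.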